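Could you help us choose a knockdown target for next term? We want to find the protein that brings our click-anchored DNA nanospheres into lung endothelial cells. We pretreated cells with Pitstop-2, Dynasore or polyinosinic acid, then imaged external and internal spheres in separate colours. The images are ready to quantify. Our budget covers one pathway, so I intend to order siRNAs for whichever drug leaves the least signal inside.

Quantify the external colour before ordering. These pretreatments can lower attachment too, even with click anchors, so your apparent winner might mainly reduce binding.

For each channel, divide the background-subtracted signal per cell by its vehicle value. Expect both ratios below one, and shortlist drugs whose internal ratio is well below their surface ratio. Since uptake isn't proportional to binding, confirm against vehicle cells given fewer spheres to match that surface signal. Spend the budget where an entry deficit remains. Evidence for this binding loss is limited, so check attachment at 4 °C too.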